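Dear colleague,

An enzymologist naturally assumes that a band which hasn't moved hasn't been cut. Yet short, blunt DNA prompts the protease SPRTN to trim so little from histone H1 that trimmed and whole proteins can travel together. A real activator then seems idle.

People studying four-stranded DNA folds meet something similar. Slow gel bands suggest assemblies of several molecules, but a lone molecule with certain loops lags just as much and gets miscounted. In both fields, two things occupy one position, and the familiar one gets the credit. Now to your project.

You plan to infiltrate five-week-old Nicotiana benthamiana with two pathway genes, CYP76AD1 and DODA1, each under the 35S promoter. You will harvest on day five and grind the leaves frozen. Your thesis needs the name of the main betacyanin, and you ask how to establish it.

Your genes stop at betanidin, leaving any finishing to the plant. Alternative finishes can weigh the same and look alike, so they pass for the best-known product. Your shared band is m/z 551 with absorbance near 538 nm, and it will tempt you to write "betanin".

Expect mainly gomphrenin I, probably because a host enzyme adds glucose at position 6 instead of 5. The evidence is thin, so verify it. Obtain standards of both, and confirm that they separate on C18 with 2–22% acetonitrile in 0.1% formic acid over 20 minutes. Then spike each separately into your extract, and name the peak after the standard that enlarges it without splitting it.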